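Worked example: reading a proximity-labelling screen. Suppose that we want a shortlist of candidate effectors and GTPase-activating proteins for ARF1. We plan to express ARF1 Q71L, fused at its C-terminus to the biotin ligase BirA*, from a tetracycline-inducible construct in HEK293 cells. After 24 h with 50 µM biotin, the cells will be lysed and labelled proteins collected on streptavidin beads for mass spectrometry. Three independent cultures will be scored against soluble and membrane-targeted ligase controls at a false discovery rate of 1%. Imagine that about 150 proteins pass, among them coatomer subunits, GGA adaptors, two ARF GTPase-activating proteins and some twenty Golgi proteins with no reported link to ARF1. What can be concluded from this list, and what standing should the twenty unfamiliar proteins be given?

The first thing to ask is whether Q71L, modelled on RAS Q61L, activates ARF1 enough to reveal its effectors. The mutation removes the glutamine needed for efficient GAP-stimulated hydrolysis, so ARF1 accumulates in its GTP-bound, membrane-associated form. Weak activation would leave your list short of effectors, yet you recover coatomer and GGAs, which ARF1-GTP recruits. That concern does not hold up, and the two GAPs also fit a bait that binds them without turning over.

Bystander labelling matters more. BirA* marks proteins within roughly 10 nm, accumulating signal over 24 hours on a Golgi that Q71L itself remodels. Unless your membrane control occupies the same membranes, ordinary Golgi residents can pass. This could explain many of the twenty, because the 1% false discovery rate concerns enrichment over controls and says nothing about binding.

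You can conclude that the screen worked and provides a credible, though incomplete, shortlist of proteins near active ARF1. Treat the twenty as candidate neighbours worth following up, with no effector or GAP status yet. Prioritise them by their domains and their enrichment over wild-type or inactive ARF1, then test GTP-dependent binding with purified proteins, and stimulation of hydrolysis by wild-type ARF1 for any putative GAP.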